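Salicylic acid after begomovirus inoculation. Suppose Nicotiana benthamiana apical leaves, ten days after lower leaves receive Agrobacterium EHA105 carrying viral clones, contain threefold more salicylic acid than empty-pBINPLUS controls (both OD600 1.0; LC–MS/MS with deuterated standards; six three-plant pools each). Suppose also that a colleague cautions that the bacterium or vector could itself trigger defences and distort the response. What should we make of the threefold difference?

The threefold difference is good evidence that viral infection raises salicylic acid in the apical leaves, provided it stands clear of the variation among the six pools in each group.

Agrobacterium can indeed stimulate plant defences, but the controls received the same strain, carrying the same vector backbone, at the same density. Whatever those contribute is already in the baseline against which the increase was measured. To create the difference, they would have to act much more strongly in one group, and the thing that distinguishes the groups is the viral sequence. The sampling makes a large bacterial contribution less likely still. Agrobacterium stays mostly in the infiltrated lower leaves, whereas the measurements come from young leaves ten days later, where a systemically spreading begomovirus accumulates. If the bacterium did add some salicylic acid to both groups, that would shrink the ratio. The caution would have had force if the comparison had been with untreated or buffer-infiltrated plants alone.

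The measurement is also well suited to a difference of this size. LC–MS/MS identifies the hormone specifically, the deuterated standards correct for extraction losses and ion suppression, and the pools supply six biological replicates per treatment. We can report that, ten days after agroinoculation, begomovirus infection increased apical leaf salicylic acid about threefold relative to empty-vector controls.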